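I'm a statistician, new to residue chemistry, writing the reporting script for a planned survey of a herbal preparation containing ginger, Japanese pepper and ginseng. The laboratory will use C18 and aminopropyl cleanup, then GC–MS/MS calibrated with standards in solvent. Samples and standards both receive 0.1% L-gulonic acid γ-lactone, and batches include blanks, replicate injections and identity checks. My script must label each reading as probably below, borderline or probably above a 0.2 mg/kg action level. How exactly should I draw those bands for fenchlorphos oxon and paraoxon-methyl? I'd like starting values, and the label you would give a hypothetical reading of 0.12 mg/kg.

The usual starting point is an expanded uncertainty of 50% of the result. That puts 0.12 mg/kg between 0.06 and 0.18, hence probably below. But it assumes roughly unbiased measurement, and your controls do not test that. Blanks detect contamination, replicate injections measure instrument precision, and identity checks confirm which compound made the peak.

What could separate samples from standards? These oxons are easily lost on active surfaces in the hot inlet. Plant material can cover those surfaces and inflate readings relative to solvent standards. The gulonolactone is meant to even this out and should reduce that inflation, but equal additions do not guarantee equal protection. Ginger and pepper extracts carry abundant oils and pungent compounds, some of which will survive cleanup, and their deposits can create new sites for breakdown as a batch proceeds. A well protected standard could then respond better than the sample.

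Both compounds are also reactive phosphate esters, vulnerable to basic conditions, so loss in the extract or on the aminopropyl sorbent is plausible. Your standards skip those steps, and a protectant cannot restore what is already gone. I therefore think low readings are a real risk, although I cannot establish their size or exclude enhancement. At 50% overall recovery, 0.12 would mean 0.24.

For both compounds, I would provisionally allow readings to be 0.4 to 1.5 times the truth. That gives probably below for readings under 0.08 mg/kg, borderline from 0.08 through 0.30, and probably above beyond 0.30. These limits are my judgement and carry no calibrated probability. Ask the laboratory to spike this preparation at 0.2 mg/kg before extraction, with independent replicates spread through several batches, then replace the cutoffs with each compound's prediction limits for those readings.

Until then, I would label 0.12 mg/kg borderline.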